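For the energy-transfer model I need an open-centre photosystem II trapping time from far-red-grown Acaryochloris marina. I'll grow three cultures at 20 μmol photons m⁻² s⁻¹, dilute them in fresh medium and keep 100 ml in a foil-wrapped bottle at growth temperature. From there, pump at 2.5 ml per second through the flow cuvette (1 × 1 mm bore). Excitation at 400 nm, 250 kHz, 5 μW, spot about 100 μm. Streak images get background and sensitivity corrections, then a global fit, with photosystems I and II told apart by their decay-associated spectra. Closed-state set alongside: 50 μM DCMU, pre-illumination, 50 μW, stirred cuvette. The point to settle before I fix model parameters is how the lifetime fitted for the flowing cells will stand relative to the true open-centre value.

The laser could lengthen the decay by closing centres during transit. Flow is 2.5 m/s, so a cell crosses the spot in 40 µs and receives about ten pulses. Each 20 pJ pulse delivers roughly 5 × 10¹¹ photons/cm². Assuming a photosystem II cross-section of roughly 2 × 10⁻¹⁴ cm², about 1% of centres are excited per pulse, leaving only around 5% closed on average. The 40 s turnover through the dark reservoir allows reopening. This small closed fraction mainly adds a weak slow tail, recognisable from the DCMU data.

The fitted lifetime should therefore lie close to the true open-centre value, at most slightly longer, and can be used in the model.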